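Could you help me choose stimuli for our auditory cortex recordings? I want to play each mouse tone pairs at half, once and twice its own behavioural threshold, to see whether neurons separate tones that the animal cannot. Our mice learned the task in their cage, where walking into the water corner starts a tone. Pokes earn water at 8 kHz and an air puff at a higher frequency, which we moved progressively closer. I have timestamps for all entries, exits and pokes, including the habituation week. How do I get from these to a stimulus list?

Settle which visits count first. Mice often dash through without apparently wanting water. Scoring that as withholding inflates false alarms and thresholds, so your supposedly subthreshold pair might be one the mouse can distinguish.

1. Plot habituation visit durations, split by whether a poke occurred. If brief, almost entirely pokeless visits form a distinct peak, fix a cutoff covering it before calculating sensitivity. Otherwise, skip filtering.
2. Drop everything below that cutoff, for both tones and both responses.
3. Per mouse and pair, compute (pokeless visits + 0.5)/(visits + 1) over matching days, giving H for punished tones and F for safe ones. Find where z(H) − z(F) reaches 1, using the standard normal quantile z.
4. Repeat with nearby cutoffs and with none, and report both filtered and unfiltered thresholds.
5. Compare the fractions removed. Extra short visits on punished tones suggest real avoidance, and a collapse in H makes the filter suspect.

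Neither estimate is ground truth, so span both. Put your hardest pair at half the lower threshold and your easiest at twice the higher.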